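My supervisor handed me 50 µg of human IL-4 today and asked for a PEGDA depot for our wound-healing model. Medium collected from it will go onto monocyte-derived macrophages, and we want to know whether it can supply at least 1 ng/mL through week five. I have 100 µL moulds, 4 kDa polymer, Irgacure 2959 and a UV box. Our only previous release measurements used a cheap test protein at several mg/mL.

The standard move would be to mix everything and switch on the lamp, but with IL-4 at tens of µg/mL I should expect nearly all of it to become undetectable. Radicals probably ruin or attach a limited amount of protein. At several mg/mL that loss would barely register, so our old measurements offer no reassurance. I cannot count on carrier albumin for protection either.

The essential decision is to introduce IL-4 only after the network is finished and washed. Plain PEGDA would let it out too quickly, so I also need negative charges to hold this positive protein.

I will dissolve 0.5% w/v Irgacure in PBS in the dark at 70 °C, let it cool, and add 10% PEGDA plus 5% 3-sulfopropyl acrylate potassium salt. The filled moulds get ten minutes at 365 nm without oxygen. Each gel then spends five days in 5 mL PBS at 37 °C, where it should gain a little over half its weight. Sterilisation and three rinses come next.

For loading, I will leave each gel in 0.5 mL of 2 µg/mL IL-4 at 37 °C for 24 hours. That costs just 1 µg apiece. An identical tube without a gel will reveal handling losses. My uptake figure is the offered mass less those losses and whatever remains in the soak and rinses.

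Release goes into 2 mL of medium with serum, fully exchanged at 2, 4 and 6 hours, each day until day five, then at gaps of two to five days. I will calculate the cumulative fraction as Σ(concentration × collected volume)/uptake and check every interval against our 1 ng/mL target. If the dose is low, I will strengthen the soak; if it fades early, I will adjust the charged monomer.

Week-five samples must also stimulate macrophages, with concentration-matched fresh IL-4 and blank-gel medium as controls. None of this will establish performance in an actual wound.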